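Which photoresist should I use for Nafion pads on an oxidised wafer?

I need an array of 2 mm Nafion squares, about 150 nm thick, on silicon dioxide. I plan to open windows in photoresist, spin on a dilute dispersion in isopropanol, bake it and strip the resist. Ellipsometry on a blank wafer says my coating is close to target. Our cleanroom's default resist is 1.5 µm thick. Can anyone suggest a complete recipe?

Start with 15–20 µm of resist, roughly a hundred times your dry film. Your tenfold margin may be insufficient because Nafion arrives as a liquid. Wet thickness is about dry thickness divided by solids volume fraction, so 150 nm at 0.3% means 50 µm. Shallow steps probably stay submerged until late in drying, leaving a sheet that tears or pulls pads away. Tall walls emerge while the liquid can still separate into wells.

1. Pattern the windows in a thick resist such as AZ 4620.
2. Mix one part 5% Nafion with five parts isopropanol.
3. Spin at 750–1000 rpm for 3–10 seconds.
4. Cure for 20 minutes at 120 °C in a convection oven, expecting about 60–420 nm.
5. Lift off, having established the solvent, soak time and agitation on a baked coupon.

On that coupon, measure thickness inside the pads, profile the rims and count missing or bridged squares. If Nafion bridges the walls, deposit less before trying thinner resist. This advice rests on one laboratory's experience at millimetre scale and above, and thin resist is not proven to fail.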